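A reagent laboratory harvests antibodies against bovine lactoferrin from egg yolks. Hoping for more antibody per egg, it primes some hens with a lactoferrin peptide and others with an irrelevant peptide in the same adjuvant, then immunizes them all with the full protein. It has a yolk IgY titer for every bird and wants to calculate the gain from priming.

Let A be the mean log10 titer of immunized hens primed with adjuvant only. Each peptide adds its own effect, so the test mean is T = A + t and the control mean is C = A + c. Subtracting gives T − C = t − c.

Even a nonhomologous peptide that provokes nothing detectable after priming can have c near −0.5. A useless test peptide then looks threefold better. Evidence for this is limited and comes from mice, so measure c in hens: repeat with all three groups together. Estimate the gain as 10^(T − A), accepting it only if Tukey intervals put T above both A and C.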